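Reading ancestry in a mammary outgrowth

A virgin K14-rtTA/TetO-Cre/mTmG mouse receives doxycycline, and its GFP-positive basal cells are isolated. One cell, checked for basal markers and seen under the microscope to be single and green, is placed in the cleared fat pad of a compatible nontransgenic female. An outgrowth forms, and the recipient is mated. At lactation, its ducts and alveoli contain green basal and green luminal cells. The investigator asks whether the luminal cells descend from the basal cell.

They do, and the label can be read in the ordinary way, as a record of descent.

Green luminal cells call for more caution when this driver is used to trace an intact gland through pregnancy. There, resident luminal cells carry Cre and an unrecombined reporter, and some can switch it on without doxycycline. Small clones must then be compared with the background in never-induced mice at the same stage.

In this experiment, the recipient has no reporter, and the only donor cell was already green. The gland therefore contains no cell in which Cre could create a new label, and a never-induced pregnancy cohort is unnecessary for assigning ancestry.

Proceed by staining sections for a basal marker such as K14 and a luminal marker such as K8. Confirm that membrane GFP outlines cells of each type, examine both ducts and alveoli, and score the outgrowth as containing both lineages. Report that the basal cell generated luminal progeny after transplantation. Because grafting can draw out this capacity, the conclusion does not extend to basal cells in an undisturbed gland.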